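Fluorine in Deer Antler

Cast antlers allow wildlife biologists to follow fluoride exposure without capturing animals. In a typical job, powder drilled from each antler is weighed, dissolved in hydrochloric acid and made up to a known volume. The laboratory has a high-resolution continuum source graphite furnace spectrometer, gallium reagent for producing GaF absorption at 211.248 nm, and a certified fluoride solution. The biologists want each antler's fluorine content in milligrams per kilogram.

Antler mineral is a calcium phosphate, and its resistance to heat invites a very hot vaporization step. Yet GaF forms well at 1200–1300 °C, and further heating encourages interference. By 1600 °C, otherwise harmless calcium can remove about one fifth of the response, probably because it atomizes and binds fluorine almost as strongly as gallium does. Phosphate, which can already inflate readings at 1300 °C, inflates them more. Calibration with pure solutions misses both effects.

Prepare a zirconium-coated platform by heating palladium–zirconium modifier (5 µg palladium) with 30 µg gallium to 1100 °C. After cooling, introduce 6 µL of diluted sample, a further 30 µg gallium and 20 µg sodium acetate. Pyrolyze at about 500 °C, well below the losses that set in above 700 °C.

Next comes the most important choice. Step the vaporization temperature from 1000 to 1600 °C for both a standard and an antler solution. The signal should climb sharply to around 1200 °C and then fall slowly. Select a setting slightly beyond the peak, normally 1300 °C. Evidence at high calcium loads is limited, so verify fluoride recovery with and without antler-like amounts of calcium and phosphate.

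Bring each solution to approximately 0.1 mg/L fluoride, which also weakens suppression by the acid. Intersperse blanks, because carryover and fluorine in the gallium limit useful dilution. A gallium line near 211.20 nm shows that the reagent is in excess. A crowded background suggests phosphate and requires more dilution.

Measure a second, equally diluted portion containing an extra 0.1 mg/L fluoride, staying under roughly 0.4 mg/L overall. With A as integrated absorbance, c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). This compensates for altered sensitivity but leaves any overlap uncorrected.

Finally, multiply c by the dilution factor and original volume in liters, and divide by the powder mass in kilograms. Confirm selected antlers with a fluoride electrode after identical preparation.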